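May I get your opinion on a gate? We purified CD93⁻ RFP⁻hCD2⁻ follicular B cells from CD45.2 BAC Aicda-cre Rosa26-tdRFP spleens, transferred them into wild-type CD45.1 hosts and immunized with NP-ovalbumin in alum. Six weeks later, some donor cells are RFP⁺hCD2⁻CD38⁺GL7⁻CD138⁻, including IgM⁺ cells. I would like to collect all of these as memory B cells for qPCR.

Cells become RFP⁺hCD2⁻ by expressing Aicda and then turning it off. In intact mice, this can happen during development, leaving labeled naive cells that resemble memory. Reports of that vary, so there you would check labeling in transitional cells.

Your donor cells, however, were already mature and unlabeled at transfer, and the hosts cannot produce labeled cells. The label therefore arose after development. Confirm the input's purity in your routine post-sort file, gate on CD45.2⁺ B cells and collect the population as proposed, including its IgM⁺ cells.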